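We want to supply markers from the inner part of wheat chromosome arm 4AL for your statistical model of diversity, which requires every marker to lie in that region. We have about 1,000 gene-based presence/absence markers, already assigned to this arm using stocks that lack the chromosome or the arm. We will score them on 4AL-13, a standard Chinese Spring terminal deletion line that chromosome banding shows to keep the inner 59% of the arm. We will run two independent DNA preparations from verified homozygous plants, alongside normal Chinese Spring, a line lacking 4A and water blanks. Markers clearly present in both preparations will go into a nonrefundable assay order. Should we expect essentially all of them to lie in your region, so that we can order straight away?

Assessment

A positive score tells you that a sequence is somewhere in the 4AL-13 genome. Placing it in the inner 59% also requires that nothing else in that line can supply the signal.

Related copies on other wheat chromosomes are the obvious alternative, but they would also show up in your line lacking 4A, so that control and your earlier assignments deal with them. Contamination or a stray intact chromosome is also unlikely, given two independent preparations, water blanks and verified homozygotes. Failed reactions would cost you good markers without admitting wrong ones.

The structure of the deletion itself is harder to dismiss. These stocks were made using gametocidal chromosomes, which can cause several breaks, and broken pieces can rejoin. An apparently terminal deletion could therefore retain the original tip, or carry an outer fragment elsewhere. Banding shows arm length and prominent landmarks, but can miss many megabases of plainly staining DNA. Markers on such a fragment would be present in both preparations and in Chinese Spring, and absent from the line lacking 4A. They would pass every control while lying outside the region.

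Even a small fragment could matter, because wheat genes are concentrated towards the chromosome ends. If a piece amounting to 3% of the arm had twice the average gene density, it would carry about 60 of your markers. Beside perhaps 350 true inner markers, that would make one in seven of your order wrong, when the model allows none.

So please hold the order until you have checked position independently. The line may well be a simple deletion, but I could not be confident of that from banding, and the risk is a whole block of misplaced markers. Align the sequences of your positive markers to the Chinese Spring reference assembly, and order only those that fall within the continuous retained stretch running from the centromere to the breakpoint.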